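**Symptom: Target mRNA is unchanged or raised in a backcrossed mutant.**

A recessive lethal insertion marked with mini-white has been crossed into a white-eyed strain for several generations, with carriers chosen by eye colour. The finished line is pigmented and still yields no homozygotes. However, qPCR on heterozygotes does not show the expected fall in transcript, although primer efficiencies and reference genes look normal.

**Likely cause:** You may have followed a darker, unannotated insertion and discarded a paler intended allele. Both can be homozygous lethal, and the wrong line can have altered target expression, so neither observation establishes identity.

**Remedy:** Test the line by PCR from the transposon into the flanking gene, using the original stock as a positive control. If the line is negative, restart from that stock. Compare eyes within one age and sex, breed every shade separately, and genotype each before choosing. Continue junction-positive lines until only one pigmented shade appears, then retest.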